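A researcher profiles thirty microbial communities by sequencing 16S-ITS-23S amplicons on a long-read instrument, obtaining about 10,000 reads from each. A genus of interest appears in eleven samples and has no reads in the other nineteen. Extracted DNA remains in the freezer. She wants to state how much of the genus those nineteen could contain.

**1. Most people would first calculate 3/10,000, or 0.03%. What does that assume?**

It assumes that the genus is recovered as efficiently as its neighbors. The actual 95% bound is about 3/(N × r), for N reads and relative recovery r. Since r can approach zero, even a genus above 10% can go unseen.

**2. Do the eleven positives rescue the calculation?**

They do not, because a workflow can detect a genus in one community and miss it in another. Experience differs between laboratories, so she should check hers by processing a mock community of relevant strains. Success vouches for those strains alone.

**3. How can she get a defensible limit?**

After searching unfiltered reads, unassigned variants and related genera, she should retest the frozen DNA with different primers, using short-read 16S or targeted plus total bacterial qPCR, with positives and extraction blanks. Signal clearly above the blanks exposes a false negative. Otherwise, that assay's validated detection limit, as a share of 16S copies, is the ceiling. Without retesting, she reports "not detected" and no percentage.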